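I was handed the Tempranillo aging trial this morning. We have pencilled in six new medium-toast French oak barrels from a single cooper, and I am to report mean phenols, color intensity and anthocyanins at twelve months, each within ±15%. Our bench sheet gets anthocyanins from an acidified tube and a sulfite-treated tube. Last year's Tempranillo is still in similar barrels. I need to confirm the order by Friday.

First I should sample last year's barrels individually, running our assay alongside HPLC or the pH-differential assay. Ours subtracts sulfite-resistant color from total color, leaving little in aged wine, so its between-barrel coefficient of variation (CV) could be 30–50%, roughly tenfold that of phenols. Using one cooper won't protect me.

For 95% confidence, I need n = (t × CV/15)². At 37%, that means about 26 barrels. The alternatives can give 3–10%, making six enough, but the evidence is thin and the reason unknown. I'll check before enlarging the order or dropping anthocyanins.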